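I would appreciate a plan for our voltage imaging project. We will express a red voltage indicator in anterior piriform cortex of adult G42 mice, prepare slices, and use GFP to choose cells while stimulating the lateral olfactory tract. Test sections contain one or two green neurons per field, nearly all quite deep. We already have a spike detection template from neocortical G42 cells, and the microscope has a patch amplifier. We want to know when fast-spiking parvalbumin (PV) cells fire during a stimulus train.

Verify that GFP selects fast-spiking cells here before you collect any movies. Sparse, deep labeling can mean that a transgene marks a different population. In piriform cortex, expect G42 neurons to adapt strongly, with spikes about 1 ms wide and top rates near 70 Hz. Loosening your template might recover their spikes, but you would then attribute another cell type's timing to fast-spiking PV cells. That description rests on little evidence, all from juveniles, so check your adults as follows.

1. Count GFP cells by layer alongside PV staining or sections from a PV-Cre reporter. A much smaller, deeper population strengthens the concern, although counts alone cannot settle it.

2. Patch piriform GFP cells, choosing current as the wanted voltage deflection divided by input resistance. They may be near 450 MΩ, so use 5–10 pA steps for passive responses and roughly 10 pA steps approaching rheobase. Digitizing at 20 kHz handles their spikes, but go faster for the controls.

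3. Patch GFP cells in the neocortex of those slices. If these give the usual narrow spikes at around 200 Hz, slicing or recording problems are unlikely to explain slow piriform cells.

4. Obtain the same measurements from piriform PV-Cre cells. For every neuron, tabulate resistance, membrane time constant, sag, rheobase, spike half-width, top rate, the ratio of last to first interspike interval, and interval variability. Subtract each column's mean, divide by its standard deviation, and run Ward's hierarchical clustering. A separate G42 branch rules that line out as your PV marker.

5. Fill the recorded cells and stain for PV, since its presence in piriform G42 cells remains unresolved.

Plan on running the main experiment in PV-Cre animals, where the great majority of labeled cells are PV-positive. Build a fresh detection template from simultaneous imaging and patching of those cells, and analyze any G42 movies separately.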